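Dear colleague,

Anyone assaying oxidised glutathione in blood would assume that extracting an enzyme-blocking protective reagent could only help the enzyme. Yet after extraction with chloroform, samples read low against unextracted standards. Probably some solvent stays dissolved in the sample and becomes the new inhibitor.

Vaccine testers meet something similar with thimerosal. This preservative follows the vaccine onto an antibody assay plate and dims the signal, possibly by harming the reagents. Since a dim signal there means more antigen, potency can be overstated. In both cases, something added for a good reason apparently keeps acting where it isn't wanted.

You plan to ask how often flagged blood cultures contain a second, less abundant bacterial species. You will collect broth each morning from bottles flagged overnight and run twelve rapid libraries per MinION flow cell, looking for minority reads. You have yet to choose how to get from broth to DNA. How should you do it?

Removing the human cells will be tempting, but it puts another treatment before a sensitive readout, and remnants of treatments can depress signals. Think of depletion residue as the solvent or preservative, and the pores as the enzyme or plate. Depleted extracts can kill pores quickly, with carryover the likely but unproven reason. Your error would be downward: minority species would vanish first, making mixed infections seem rare.

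Those assays can be corrected with matched standards, but no standard recovers reads from dead pores. So leave the human cells in. They supply only 30–40% of the sequence after culture, and eliminating them buys about 1.6-fold at best. Take 1–1.5 mL of broth straight into the BiOstic Bacteremia kit, which includes inhibitor removal. Where A260/230 is short of 2.2, clean with 1.8× AMPure XP beads and measure again. Exclude persistently impure extracts, and let software remove the human reads.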